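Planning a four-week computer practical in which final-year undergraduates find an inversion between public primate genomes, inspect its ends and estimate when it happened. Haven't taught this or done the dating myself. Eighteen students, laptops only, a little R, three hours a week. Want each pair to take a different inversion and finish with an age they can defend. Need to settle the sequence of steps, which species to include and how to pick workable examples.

I'd have students date each inversion by which species share it, giving an interval between two speciation events. That is much easier to defend than a breakpoint clock.

Use the telomere-to-telomere assemblies of human, chimpanzee, bonobo, gorilla and Sumatran orangutan, with siamang as the outgroup. Precompute alignments with minimap2 (-cx asm20) on a server, since whole genomes will overwhelm many laptops.

Choose about twelve examples, including three spares, from published ape inversion lists or UCSC alignment nets. Aim for 20 kb to 1 Mb, with unique flanks and one change explaining the species pattern. Avoid centromeres, large segmental duplications and known human polymorphisms, because these often mean unclear ends or recurrent inversion. Give each pair a region containing one inversion plus 50 to 100 kb on either side.

1. In week one, students find their inversion using dot plots in D-GENIES or NCBI BLAST and narrow down its ends.
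2. In week two, they inspect 10 kb around each end for genes, repeats and duplications, then score orientation in every species.
3. In week three, they place the event on the species tree. They also align about 10 kb of unique internal sequence with online MAFFT and build a tree with ape in R, to check that its history matches.
4. In week four, they present their interval and its assumptions. Supply shared calibrations, roughly 2 million years for chimpanzee and bonobo, 6 to 7 for human and chimpanzee, 8 to 11 for gorilla and 15 to 20 for orangutan. An inversion shared only by chimpanzee and bonobo is then about 2 to 7 million years old.

Faster pairs can date duplicates at the ends (excluding transposons) as divergence divided by twice the substitution rate, roughly 0.001 per site per million years. This only dates the inversion if it created the copies. A single copy in siamang doesn't prove that, since the sequence could have duplicated later but still before the inversion. Have them check the closest noncarrier for two copies, either side by side or one at each end, and compare the date with their interval.

Run every example yourself first, and save each week's outputs so that stuck pairs can continue.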